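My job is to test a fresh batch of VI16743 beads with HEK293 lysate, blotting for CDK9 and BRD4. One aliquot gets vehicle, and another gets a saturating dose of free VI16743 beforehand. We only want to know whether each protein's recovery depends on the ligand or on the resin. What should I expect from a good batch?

One of these readouts could arrive by two routes. A protein taken for a passenger may bind the bait itself, and then assigning it to its partner hides a target. Indeed, VI16743 and assorted other kinase ligands enrich BRD2, BRD3 and BRD4 together, probably through their bromodomains, so BRD4 is a putative direct binder even alongside CDK9.

But would the route change my answer? If BRD4 binds directly, free ligand blocks it. If it rides on CDK9, it leaves with CDK9. Only material stuck to the resin should remain. I expect both bands to fade sharply, and I'll run the two aliquots as planned, recording that result as ligand-specific capture.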